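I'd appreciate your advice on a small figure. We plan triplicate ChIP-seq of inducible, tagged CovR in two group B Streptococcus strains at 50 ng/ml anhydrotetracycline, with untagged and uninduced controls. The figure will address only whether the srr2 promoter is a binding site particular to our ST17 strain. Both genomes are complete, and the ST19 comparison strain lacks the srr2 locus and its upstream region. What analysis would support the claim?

Your single dose and a genome comparison will do the job.

Extra induction matters when both strains carry a stretch of DNA and only one shows a peak there. A low dose can then make shared binding look specific, possibly through differences in phosphorylation, tagged protein level or ChIP recovery. Labs have obtained differing results on phosphorylation, so a claim of that kind would need checking in your strains at two doses, with protein measurements.

Your ST19 strain, however, has no srr2 promoter. No amount of CovR, in any phosphorylation state, can bind DNA that isn't there.

Map each strain's reads to its own genome. In ST17, require a reproducible peak at the promoter, using cutoffs such as enrichment over fourfold and an irreproducible discovery rate below 0.05, and compare it with your controls. Beneath the coverage track, show an alignment of the flanking regions that makes the missing segment plain.

If the peak passes, report it as a strain-specific site in DNA absent from the ST19 strain. Go ahead at 50 ng/ml.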